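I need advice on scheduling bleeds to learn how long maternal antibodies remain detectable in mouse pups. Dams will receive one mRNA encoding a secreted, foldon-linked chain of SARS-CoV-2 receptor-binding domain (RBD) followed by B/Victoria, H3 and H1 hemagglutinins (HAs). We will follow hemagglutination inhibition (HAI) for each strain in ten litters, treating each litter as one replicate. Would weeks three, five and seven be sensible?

Counting littermates as independent is the usual trap, and your analysis by litter avoids it.

The schedule, however, assumes that every member of a fused protein will raise a strong starting response. Linked domains needn't behave as they do alone, because their place in the chain determines which ends are free and what lies beside them as they fold. Any resulting weakness carries into all later measurements.

Your B HA sits behind RBD, an arrangement that lowers B titers in mice and pulls H3 down too, while sparing H1. The reason may be that B HA needs a properly processed, free N-terminus, though that remains a hypothesis. Pups that inherit less antibody will cross the detection limit sooner, even if it decays at the same rate. Your later bleeds could be blank for B, and you might call maternal B immunity naturally brief. The evidence comes from one B strain and offers no general fold change with which to adjust your dates.

So fix the immunogen before the calendar. B HA should come immediately after the signal peptide, with H3 and H1 next and RBD at the C-terminus. Retain the foldons, but don't expect them or longer linkers to rescue the present order. Confirm full-length secretion, then immunize a pilot group beside one given B–H3–H1 alone. For each strain, subtract the control's mean log2 titer from the candidate's to get d, and report the ratio 2^d with its confidence interval. Then choose bleed dates from the reordered construct's titers, starting early enough that the weakest response should be measurable at least three times.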